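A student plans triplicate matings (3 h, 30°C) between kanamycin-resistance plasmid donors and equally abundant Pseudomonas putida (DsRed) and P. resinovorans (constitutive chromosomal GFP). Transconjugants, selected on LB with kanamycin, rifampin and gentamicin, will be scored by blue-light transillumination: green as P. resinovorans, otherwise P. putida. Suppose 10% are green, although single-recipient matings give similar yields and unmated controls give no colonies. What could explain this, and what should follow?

Similar yields in separate matings would lead me to expect roughly half green, so I want to know what else differs in the mixture. One difference is that only the mixed result depends on colour, so scoring errors would not cancel. Could dim P. resinovorans be counted as P. putida? To turn 50% into 10%, four in five would have to be missed. That is unlikely with constitutive chromosomal GFP, and it would be obvious on the single-recipient plates. P. putida can make fluorescent pyoverdine, but it makes little on iron-sufficient LB, and mistaking that for GFP would raise the green fraction anyway.

Next I wonder whether one species outgrows or kills the other, which separate matings cannot reveal. A ninefold skew from growth alone needs just over three extra doublings, which is hard to achieve in three hours. Killing can be faster, and P. putida strains can carry type VI secretion systems, so I would measure recipient survival. Still, it would need to remove nearly 90% of P. resinovorans to explain everything, and nothing given points to a loss that large.

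The remaining difference is that the recipients now share donors. Alone, each species has every donor contact to itself, and yields may level off at similar values. Together, the one that forms stable mating pairs more readily, or passes the plasmid on among its own cells, can take most of the transfers.

I would therefore read this as a real, roughly ninefold excess of P. putida transconjugants, most likely from preferential transfer when both recipients are present. I would follow it by counting each recipient before and after mating on plates without kanamycin, expressing transconjugants per surviving recipient, and confirming some colonies by DsRed or PCR. If the recipients remain near 1:1, shorter matings and varied recipient ratios would help separate initial partner preference from onward spread.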